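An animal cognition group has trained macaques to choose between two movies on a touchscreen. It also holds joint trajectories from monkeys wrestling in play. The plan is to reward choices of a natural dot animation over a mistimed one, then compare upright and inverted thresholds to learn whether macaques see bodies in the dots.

1. How could the monkeys wrongly appear blind to bodies?

Delaying whole limbs can yield equal thresholds across orientations despite body perception, probably because both animations remain lifelike.

2. How should the mistimed animation be made?

Draw three offsets within ±kS/2, where S is duration and k is scrambling strength. Assign them to each limb's three joints, reshuffling the same values for every limb. Measure threshold k in each orientation.

3. What should the group expect?

In humans, inversion roughly doubles this threshold. That may not transfer to macaques, so pilot both schemes.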